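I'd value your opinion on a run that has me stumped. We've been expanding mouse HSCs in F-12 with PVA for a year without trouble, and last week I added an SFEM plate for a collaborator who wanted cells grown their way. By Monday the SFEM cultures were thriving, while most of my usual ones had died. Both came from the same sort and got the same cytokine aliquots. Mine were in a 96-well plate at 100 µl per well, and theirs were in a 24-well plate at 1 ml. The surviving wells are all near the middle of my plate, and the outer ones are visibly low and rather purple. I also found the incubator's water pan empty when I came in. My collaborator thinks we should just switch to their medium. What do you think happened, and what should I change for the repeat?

Your plate almost certainly dried down. With the water pan empty, the outer wells lost water and became hypertonic, while the middle wells and your collaborator's 1 ml cultures were better protected. The purple colour means the medium also turned alkaline, which fits bicarbonate becoming concentrated. Since medium and plate format changed together, this run gives you no reason to abandon PVA.

For the repeat, I'd make these changes:

- Refill the pan with sterile water, let the humidity recover overnight, and add a weekly check.
- Check the CO2 independently, since low CO2 also turns medium purple and some sensors misread in dry air. If fresh medium is still purple after a few hours inside, investigate the gas supply and calibration.
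- Use only the inner 60 wells, at 200 µl each, and fill the perimeter with sterile PBS or water.
- Keep the plate away from the door and fan, and compare the volume in a cell-free well at each feed.

Start from a fresh sort, because the survivors were probably stressed too. If wells still die with normal volume and colour, remake the medium with fresh PVA and supplements.

To settle your collaborator's question, run both media on one plate at the same volume and density. Compare absolute EPCR+CD150+CD48− LSK numbers, since a thriving SFEM well can be mostly differentiated cells.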